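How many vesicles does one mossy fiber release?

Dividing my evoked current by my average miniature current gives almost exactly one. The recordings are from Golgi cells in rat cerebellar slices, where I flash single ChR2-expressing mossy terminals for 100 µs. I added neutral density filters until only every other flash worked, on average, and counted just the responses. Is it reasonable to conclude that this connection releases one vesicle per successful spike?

Best answer: Your filters may have created that ratio. Just above optical threshold, release can shrink to about one vesicle, arriving late with loose timing and giving under half the normal unitary current.

Remove attenuation gradually and chart each terminal's recruitment. Recalculate the ratio where response size and failure rate first reach a plateau, with prompt, reproducible onsets. Exclude neighboring fibers by focusing tightly, and confirm that the current disappears about a spot's width away. The evidence for this effect is mixed, so check whether your ratio really climbs with more light.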